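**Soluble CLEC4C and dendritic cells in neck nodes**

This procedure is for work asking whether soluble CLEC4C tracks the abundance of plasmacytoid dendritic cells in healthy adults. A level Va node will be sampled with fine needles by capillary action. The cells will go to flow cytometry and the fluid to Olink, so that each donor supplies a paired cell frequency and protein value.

1. **Sample the same node twice under ultrasound, with a new 23G needle each time.** The protein measurement will come from the second needle's first flush. In these nodes, that flush gives a fuller soluble profile that varies less among donors than the first needle's does.

2. **Push four 1 mL portions of ice-cold PBS through each needle, into separate labeled tubes.** Signal falls after the first portion, so combining them would weaken the sample that matters most.

3. **Note each tube's color and keep it even if red.** Repeat passes have been described as looking bloody, which makes the first pass seem safer. However, routine blood carryover cannot explain the second pass's overall signal. We do not yet know if color affects performance, so it belongs in the record.

4. **Prepare a blood needle at the same visit.** Fill an identical needle completely with the donor's finger-prick blood, then flush, spin and store it like the aspirates. This shows what a whole needle of blood contributes at the same dilution.

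5. **Spin for 5 minutes at 400 g and freeze every supernatant by itself at −80°C.** Pool the aspirate pellets for cytometry, leaving out the blood control. The cell analysis then benefits from both passes while the fluids stay distinct.

6. **Measure CLEC4C in the second pass's first flush and the matched control.** A value no greater than blood must not be reported as coming from the node. If CLEC4C is near the detection limit, allow for the poorer donor agreement seen with low-abundance proteins.

7. **Relate protein to cells.** Cells damaged by the needle might release CLEC4C, so describe any correlation as an association without claiming secretion. Flag donors whose aspirate fails to exceed blood, and plot second-pass CLEC4C against the plasmacytoid dendritic cell frequency in the pooled cells.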